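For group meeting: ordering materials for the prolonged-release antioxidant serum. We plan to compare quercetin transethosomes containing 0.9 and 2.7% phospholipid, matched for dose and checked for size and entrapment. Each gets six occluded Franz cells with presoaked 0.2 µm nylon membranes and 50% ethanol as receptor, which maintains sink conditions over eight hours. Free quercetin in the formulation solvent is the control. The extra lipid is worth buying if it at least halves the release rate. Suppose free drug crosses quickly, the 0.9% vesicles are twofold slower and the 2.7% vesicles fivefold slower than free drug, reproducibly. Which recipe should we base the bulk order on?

Taken at face value, the richer recipe releases 2.5 times more slowly than the leaner one and meets the purchasing rule. Matched doses and sink conditions remove two easy alternative explanations, and rapid passage of free quercetin argues against clean nylon being the main barrier or a major adsorptive trap.

Material crosses the membrane in both directions, though. Ethanol from a 50% receptor can readily enter the small donor volume, where occlusion retains it. At such concentrations, phospholipid vesicles can become leaky, fuse or reorganize, so size and entrapment measured beforehand may not describe what is present during the run. Small or deformable vesicles may also enter the 0.2 µm pores, while fused lipid can lodge in them or settle as a layer on top.

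Quercetin would then have to escape from, or pass through, that lipid deposit. Tripling the phospholipid could give a thicker barrier and reproducibly slower transport, producing exactly the proposed ranking. The free drug control cannot reveal this because it contains no lipid. More lipid could also retain more quercetin in intact vesicles, so the direction is plausible, but the decision rests on the size of the effect, and 2.5 is not far above 2. The risk that the assay itself creates or distorts that margin is substantial, although these data cannot show that it has.

Repeat the comparison with a mainly aqueous receptor shown to keep quercetin dissolved and stable while leaving vesicle size intact, using a dialysis membrane that retains the vesicles. Then run free quercetin across the used membranes to check for a lipid barrier. The stated result does not yet justify a bulk order based on 2.7%. Budget for the 0.9% recipe, and buy the extra lipid only if the twofold advantage survives that repeat.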